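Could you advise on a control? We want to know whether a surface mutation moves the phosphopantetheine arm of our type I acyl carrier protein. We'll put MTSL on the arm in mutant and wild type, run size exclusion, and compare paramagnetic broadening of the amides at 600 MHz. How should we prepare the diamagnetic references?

Free spin label would be most people's concern, but your column removes it.

Think instead about what the control will carry. Changing an attached group can change a molecule's contacts, so a comparison may end up measuring the attachment. Two bacterial shell proteins, for instance, seem to associate only weakly when both are tagged at the same end, for reasons unknown.

Your tempting choice will be the acetylated analogue ATSL. On this flexible arm, that small change can restrict motion and create two long-lived states, probably by docking on the protein. If that happened in your carrier, your best peaks would double although mass spectrometry showed one species. Using either component overestimates distances, and if the variants split differently, you could credit the mutation with moving the arm.

So make each reference by reducing the MTSL sample itself. Finish the paramagnetic measurements, add fivefold excess ascorbic acid from a 200 mM stock, and leave it for two hours at 25 °C. Avoid DTT and TCEP, which detach the label. Check the pH and remeasure once the recovering peaks stop growing. Each variant should show single peaks close to those of its own holo form.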